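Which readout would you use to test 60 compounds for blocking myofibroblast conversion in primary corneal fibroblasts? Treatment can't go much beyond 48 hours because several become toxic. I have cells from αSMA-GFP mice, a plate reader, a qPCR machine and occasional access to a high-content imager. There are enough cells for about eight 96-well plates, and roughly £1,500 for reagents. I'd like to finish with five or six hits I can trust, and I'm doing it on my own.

I'd use the high-content imager to measure antibody-stained αSMA per cell, with nuclear counts to flag toxicity. Keep GFP as a second channel, since αSMA-GFP can trail the protein by days and might miss converting cells at 48 hours. You can fix plates and image them in batches, so occasional access is enough. A plate reader struggles with weak monolayer GFP and can mistake cell loss for inhibition, while qPCR is better saved for confirmation.

1. Use one plate as a pilot. Seed early-passage cells at about 3,000 to 5,000 per well, rest them overnight in 0.5 to 1% serum, and compare 0, 2 and 5 ng/ml TGF-β1 for 48 hours. Use 10 µM SB431542 as the inhibitor control. Look for clear separation, ideally a Z′ near 0.5, since these cells can activate spontaneously on plastic.
2. Use four plates to screen at two concentrations, say 1 and 10 µM, in two independent runs. Each plate takes 30 compounds, plus unstimulated, TGF-β1 with vehicle, and inhibitor controls. Add compounds an hour before TGF-β1, match DMSO throughout, and fill unused wells with PBS.
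3. Fix in 4% paraformaldehyde for 15 minutes, permeabilise, block, stain with far-red anti-αSMA and Hoechst, and store in PBS in the dark at 4°C. Shortlist compounds that cut induction by at least half in both runs while retaining about 80% of cells. Look at the images for rounding and compound fluorescence.
4. Use two plates for five-point dose responses on the best ten, preferably with a separate cell isolate. Stain endogenous αSMA in far red to confirm loss of stress fibre labelling and exclude reporter artefacts.
5. Use the last plate for qPCR of Acta2, Col1a1 and Ccn2 on the best six to eight, with two reference genes and pooled wells if needed.

Allow roughly £300 for TGF-β1 and inhibitor, £550 for plates and staining, and £500 for qPCR, leaving some for repeats.

Cultured corneal cells may show no lag, so compare both signals in the pilot. If GFP marks nearly the same cells as the antibody and separates the controls well, you can screen on GFP and save staining for the hits. If imager access falls through, use an αSMA cell ELISA on the plate reader, normalised to cell number.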